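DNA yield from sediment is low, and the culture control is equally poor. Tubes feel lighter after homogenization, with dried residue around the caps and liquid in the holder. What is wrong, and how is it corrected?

The tubes are almost certainly leaking during homogenization, so you are losing lysate and the DNA in it. That also explains why the culture control is as poor as the sediment.

The likeliest cause is a bad seal, from grit on the rim or threads, or a loose or overtightened cap. Wipe the rim, check the O-ring and tighten firmly by hand. Next is overfilling, so keep to the kit's amounts and leave about a third of the tube empty. Otherwise, the tubes may be unsuited to the machine or cracking under heat and impact. Use reinforced O-ring tubes rated for it, seat them properly, and beat for 30 to 45 seconds at a time, cooling between runs.

To check, weigh a few tubes containing beads and buffer before and after a run, wiping them dry first. They should lose no more than a few milligrams. If clean, correctly filled tubes still leak, change the tube lot, lower the speed and inspect the holder. A vortex adapter for 10 minutes is a good fallback.

Clean the holder with detergent and water, then dilute bleach if compatible, and rinse. Run the culture control and a blank before using more sediment, and re-extract the affected samples, since they may have contaminated one another.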